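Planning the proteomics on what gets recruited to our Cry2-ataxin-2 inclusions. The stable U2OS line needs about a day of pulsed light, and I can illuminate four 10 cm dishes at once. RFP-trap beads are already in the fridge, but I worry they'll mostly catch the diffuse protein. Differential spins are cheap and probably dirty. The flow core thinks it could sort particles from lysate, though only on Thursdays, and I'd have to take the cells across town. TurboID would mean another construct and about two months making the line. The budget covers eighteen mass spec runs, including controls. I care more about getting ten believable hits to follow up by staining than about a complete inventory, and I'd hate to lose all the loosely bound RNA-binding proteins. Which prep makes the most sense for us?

I'd combine a gentle differential spin with RFP-trap on the resuspended pellet. The spin removes most of the diffuse protein, and the beads then clean up the pellet, much as in stress granule core preps.

Lyse in about 0.5% NP-40 and 100 to 150 mM salt with protease and RNase inhibitors. Clear at 1,000 g for five minutes, pellet at 18,000 g for twenty, and capture with brief washes. Magnetic beads are preferable because inclusions can sediment with agarose. To retain loose partners, try 0.1 to 0.3% formaldehyde for ten minutes straight out of the light, then quench before lysis.

Pilot it with and without crosslinking, following the fractions by microscopy and blotting for RFP and PABPC1. Check the first pellet, since large inclusions can go down with the nuclei.

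Spend two runs on pilots and sixteen on four replicates each of lit ataxin-2, dark ataxin-2, lit tag-only and lit parental cells. Two dishes per sample lets you illuminate two conditions together, if yield allows. Stain hits enriched over all the controls.

Sorting is the fallback if the inclusions survive lysis but bind the beads poorly. TurboID earns its two months only if known partners wash away despite crosslinking.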